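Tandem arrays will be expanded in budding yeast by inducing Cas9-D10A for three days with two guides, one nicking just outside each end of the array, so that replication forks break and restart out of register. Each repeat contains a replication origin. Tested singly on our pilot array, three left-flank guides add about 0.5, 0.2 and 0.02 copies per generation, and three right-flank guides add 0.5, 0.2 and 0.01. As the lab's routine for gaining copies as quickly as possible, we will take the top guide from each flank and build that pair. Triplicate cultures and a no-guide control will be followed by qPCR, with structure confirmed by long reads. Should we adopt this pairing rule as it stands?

The rule assumes that two guides that work well separately will work best together. Their rates might add to one copy per generation, provided that neither nick interferes with repair of the other.

Measurement is not the obstacle, since the no-guide control covers spontaneous change and long reads distinguish tandem gains from other sources of qPCR signal. The nicks are also an array apart, too distant to form a simple staggered break. Both targets lie outside the repeats, so they do not multiply during expansion.

The origins, however, send forks outward towards both nicks in the same S phase. With one guide, a fork breaks, and the broken end can invade an intact sister out of register and copy onward. Expansion therefore needs both a break and a usable donor.

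With two guides, each nick also damages the molecule needed for repair at the other end. If the nicks lie on the same parental strand, one sister's array can be cut loose at both ends. If they lie on opposite strands, both sisters can be broken, leaving no intact donor. Repair may still succeed, but contraction, arrest and death become more likely, and cells with shortened arrays or disabled nicking could take over within three days.

If the single-guide rates reflect breakage frequency, the top pair maximises these coincident breaks. A strong guide with a moderate partner, two moderate guides, or one guide alone could therefore gain copies faster. The single-guide measurements cannot rank these options, because none involved a second nick. A no-guide comparison would also make an inferior pair look successful.

The pairing rule should not be adopted as it stands. Compare the four pairs formed from the 0.5 and 0.2 guides with the two best single guides on the pilot array, and adopt whichever gains the most copies per day while maintaining growth.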